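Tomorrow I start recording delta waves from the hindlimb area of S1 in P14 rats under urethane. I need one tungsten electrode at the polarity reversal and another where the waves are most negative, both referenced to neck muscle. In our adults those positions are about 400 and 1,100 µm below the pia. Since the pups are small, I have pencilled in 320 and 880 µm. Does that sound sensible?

Your rats are P14, when layer thickness is nearly adult but middle-layer synaptic currents are immature, so both electrodes need to go deeper. Delta then reverses gradually at about 750–900 µm (layers IV–V) and is most negative in layer VI rather than V. Your shallow electrode would record positive waves, and your deep one almost nothing. Start at 850 and 1,500–1,600 µm. These targets rest on few animals, so first run a linear probe in several pups, find the 0.5–3 Hz power trough, confirm opposite signs across it and use the median depth.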